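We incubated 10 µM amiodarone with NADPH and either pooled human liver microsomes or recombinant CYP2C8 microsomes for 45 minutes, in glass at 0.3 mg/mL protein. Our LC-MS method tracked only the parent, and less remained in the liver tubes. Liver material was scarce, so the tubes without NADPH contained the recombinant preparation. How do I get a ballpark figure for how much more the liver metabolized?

You can't get one from this run. A drug as hydrophobic as amiodarone may show non-metabolic losses tens of percentage points apart in different microsomes, despite glass and matched protein. That could explain your liver tubes' entire apparent turnover. Write down their percentage recovery and describe the fraction metabolized as undetermined.

Spend the remaining liver material on paired replicates with and without NADPH. For each enzyme source separately, use 100 × (parent without NADPH − parent with NADPH) / starting parent. If background or scatter rivals that value, measure desethylamiodarone formation against an authentic standard.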